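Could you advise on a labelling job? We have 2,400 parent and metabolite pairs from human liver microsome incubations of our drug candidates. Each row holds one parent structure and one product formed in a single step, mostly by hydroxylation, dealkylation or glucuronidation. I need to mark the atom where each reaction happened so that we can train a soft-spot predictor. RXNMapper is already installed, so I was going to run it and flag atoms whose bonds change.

Use maximum common substructure (MCS) alignment instead. Your rows omit the oxygen and sugar donors, so added atoms have no source. RXNMapper can assign an existing carbonyl oxygen to a new hydroxyl, inventing bond changes. That is probably why you should expect nearly 20 percentage points fewer exact labels and roughly triple the partly correct ones. LocalMapper, although also learned, does about as well as MCS.

Standardise charges and tautomers, then compare heavy-atom counts and test containment. When the metabolite contains the parent, label the atom gaining a neighbour. When the parent contains the metabolite, label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, label the carbonyl carbon. Align the remainder with a looser MCS and review the changed environments by hand. Add symmetry-equivalent atoms and log each rule used.

The evidence for this ranking is narrow, so hand-label about 140 random pairs. Score exact, partial and neighbour-only matches separately, because accepting any overlap would conceal the extra atoms.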